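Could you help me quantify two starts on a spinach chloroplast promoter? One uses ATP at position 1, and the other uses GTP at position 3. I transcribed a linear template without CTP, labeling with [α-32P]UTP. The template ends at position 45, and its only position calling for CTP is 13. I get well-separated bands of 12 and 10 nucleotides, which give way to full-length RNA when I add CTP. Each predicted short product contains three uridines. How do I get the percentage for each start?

You can assign these bands by length and quantify them directly. Length becomes misleading when downstream RNA slips past the first stop and halts at a later one, ending up the same size as the upstream product. That takes two stops spaced like the two starts. Your template calls for CTP only once, so anything escaping position 13 would run off at about 43 or 45 nucleotides, far above your bands. Their disappearance with CTP also argues against abortive products.

The upstream start gives 13 − 1 = 12 nucleotides, and the downstream start gives 13 − 3 = 10. You do not need 5′-end labeling to tell them apart.

Take a phosphorimager exposure within the linear range, box each band, and subtract local background. Both RNAs carry three labeled phosphates, so their signals are already proportional to their molar amounts. The upstream percentage is 100 × I12/(I12 + I10), where I is each band's corrected signal, and the remainder is downstream. Average over independent reactions, and report this as start usage under your conditions, assuming similar turnover at both sites.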